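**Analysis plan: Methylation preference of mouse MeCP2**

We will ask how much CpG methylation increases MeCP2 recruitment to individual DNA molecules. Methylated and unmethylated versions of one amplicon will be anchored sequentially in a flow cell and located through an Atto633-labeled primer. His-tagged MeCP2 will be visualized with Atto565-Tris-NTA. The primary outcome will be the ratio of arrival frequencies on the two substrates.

Only molecules whose locating dye has been removed will be analyzed. A reported affinity between these labels could generate arrivals at both substrates, pulling the ratio toward one despite background subtraction. Bleaching would leave potentially adhesive products in place.

The labeled primer will therefore contain the amplicon's only NdeI site. We will register positions, cleave, wash, and reimage before introducing MeCP2, excluding persistently fluorescent molecules.

Because support for the interaction is qualitative, we will estimate its contribution on cleaved versus intact unmethylated DNA, testing both labeled MeCP2 and protein-free label.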